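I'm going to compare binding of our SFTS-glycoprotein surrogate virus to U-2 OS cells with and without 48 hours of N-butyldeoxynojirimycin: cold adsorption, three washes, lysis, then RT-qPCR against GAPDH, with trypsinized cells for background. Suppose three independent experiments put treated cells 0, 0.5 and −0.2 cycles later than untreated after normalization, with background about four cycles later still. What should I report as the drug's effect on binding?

Those shifts average 0.1 cycle, so, assuming roughly a doubling per cycle, treated cells bind about 93% as much virus as untreated cells. The individual experiments give about 100%, 71% and 115%, with no consistent direction.

Could the assay be hiding a real drop? It would if the signal sat near background, but four cycles puts you about sixteenfold above it. Only around 6% of the signal is background, so there's plenty of room to see a loss. As for noise, halving the binding would delay the signal by about one cycle, and a fourfold drop by nearly two, whereas your largest delay is half a cycle. The standard deviation is about 0.36 cycle, which with three experiments gives a rough 95% interval of 50% to 175% of untreated. A modest change could escape you, but a large loss would have shown up.

I'd report that N-butyldeoxynojirimycin had no detectable effect on binding, at about 0.93 times the untreated level, and show the three values with the interval.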